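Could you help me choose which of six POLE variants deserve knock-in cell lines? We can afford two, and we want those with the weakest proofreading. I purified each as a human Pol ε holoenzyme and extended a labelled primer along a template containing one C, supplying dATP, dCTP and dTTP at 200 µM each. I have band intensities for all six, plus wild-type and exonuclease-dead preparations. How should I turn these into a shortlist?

Before ranking anything, repeat the reactions on templates with a single A, G or T, leaving out the complementary nucleotide. Under your conditions, wild-type Pol ε crosses C about as readily as exonuclease-dead enzyme, mainly by inserting A. Your gels could reveal a strong mutator such as P286R, but a variant that has simply lost proofreading could look normal.

Keep the remaining dNTPs at 200 µM, because physiological levels can erase the difference. Match polymerase activities with all four dNTPs, and use a several-hundredfold excess of DNA. Sample every minute for four minutes at 37 °C and calculate bypass as 100 × full-length / (full-length + stalled), ignoring unextended primer. Average the values if products accumulate, ample primer remains and the percentage holds steady.

Results differ between laboratories, so confirm that your two controls separate on each template. Then shortlist the variants furthest above wild type, and check their excision of a mismatched primer without dNTPs. Do not label the others harmless, since bypass does not measure cellular mutation rates.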